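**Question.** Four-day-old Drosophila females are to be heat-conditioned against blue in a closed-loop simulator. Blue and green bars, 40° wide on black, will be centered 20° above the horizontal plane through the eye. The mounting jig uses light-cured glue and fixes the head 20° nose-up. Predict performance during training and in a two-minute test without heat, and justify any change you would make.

**Model answer.** The stimulus is specified relative to the apparatus, whereas the animal receives it relative to its eye. When learning depends on retinal location, a rotation between those frames can turn a favorable position into an unfavorable one while leaving the stimulus in plain view.

Frontal retinal elevation is roughly pattern elevation minus upward head pitch, here 20° − 20° = 0°. For reasons not understood, color memory on black is poor at that elevation. The flies should avoid blue during training but show impaired memory in the test. The score need not be exactly zero, since pitch barely moves lateral images. An observer could easily mistake this outcome for a retention defect.

The bars need to lie about 20° above the eye's own equator. I would leave them where they are and reset the jig to hold the head level, checking each fly under a scaled eyepiece with the clamp oriented as in the simulator. Raising the bars another 20° would correct the frontal view but leave the lateral images too high. After leveling, I would verify heat-off preference in new flies.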